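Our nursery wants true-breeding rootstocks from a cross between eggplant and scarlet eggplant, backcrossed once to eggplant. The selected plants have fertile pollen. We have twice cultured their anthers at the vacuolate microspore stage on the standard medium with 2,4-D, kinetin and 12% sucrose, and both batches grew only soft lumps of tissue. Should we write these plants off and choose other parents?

Try a different induction medium before replacing them. Eggplant genotypes that only form callus on your recipe can sometimes give direct embryos within a month without auxin. Use 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. For each parent, plate three dishes of 15 anthers on each recipe. Keep them dark at 35 °C for eight days, then move them to 25 °C with 16-hour days. Count embryos separately from callus. The evidence is narrow and may not extend to your cross, which is what this comparison checks.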